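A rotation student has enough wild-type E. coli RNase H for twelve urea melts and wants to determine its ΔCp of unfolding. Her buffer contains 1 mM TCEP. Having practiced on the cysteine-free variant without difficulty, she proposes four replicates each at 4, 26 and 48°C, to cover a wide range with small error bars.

Question 1. What would a perfect fit to her three means establish?

It would say nothing about the model's validity. The equation ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], with T in kelvin, has three adjustable parameters, so three temperatures always fit.

Question 2. Which temperature threatens her answer?

The trouble lies at 4°C. The wild type's apparent ΔG plateaus below 15°C, flattening the fitted curve, so she could lose roughly a quarter of ΔCp. The effect requires one particular cysteine yet survives TCEP and overnight incubation, so neither her buffer nor her practice runs protect her. Its mechanism is unknown, and it is no proof of extra stability.

Question 3. How should she spend the twelve melts?

She should run duplicates at 15, 25, 35, 42 and 50°C, if baselines and solubility permit, and fit those. The last pair, equilibrated overnight at 4°C, tests the extrapolation. If both lie above it beyond replicate and prediction uncertainty, she reports them but leaves them out of the fit.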